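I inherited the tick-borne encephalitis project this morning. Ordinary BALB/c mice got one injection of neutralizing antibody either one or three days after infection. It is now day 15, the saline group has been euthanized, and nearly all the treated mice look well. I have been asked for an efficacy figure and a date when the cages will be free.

My first impulse is to count healthy mice, but that would score postponed encephalitis as survival. Even with normal immunity, virus can return two to three weeks after a single injection, and mice can die beyond two months. Clear scans today wouldn't settle it either.

I'll book the cages for four months, continue daily neurological checks, and calculate survival then for each dosing day. I expect day 1 to do better, though that isn't guaranteed. Labs disagree about timing and relapse, so I need to check both in our mice.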